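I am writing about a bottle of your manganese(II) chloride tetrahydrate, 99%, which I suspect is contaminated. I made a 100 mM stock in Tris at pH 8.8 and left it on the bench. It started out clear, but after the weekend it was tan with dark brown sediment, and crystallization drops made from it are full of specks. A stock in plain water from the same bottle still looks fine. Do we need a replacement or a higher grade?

You should not need a replacement or a higher grade. What you describe is characteristic of manganese(II) being oxidized by air at alkaline pH, producing insoluble brown manganese(III) and manganese(IV) oxides. Even the purest material will do this in Tris at pH 8.8, and your clear water stock is good evidence that the bottle is fine. The specks in your drops are very likely the same oxides.

For your next trays, I suggest the following:

1. Discard the Tris stock as chemical waste. Filtering will not rescue it, because the concentration is now unknown and oxidation will continue.

2. Make the stock in water alone, without adjusting the pH. For 100 mM, dissolve 0.198 g to a final volume of 10 mL. Filter at 0.22 µm and refrigerate it tightly capped, or freeze aliquots. It should be colourless to very pale pink.

3. Add manganese just before setting the drops, typically to 1 to 5 mM. It can go directly into the drop, or into the protein if that buffer is near neutral, and the reservoir does not need any.

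4. Use the lowest pH your crystals tolerate. Oxidation is much slower at pH 7 to 7.5, where HEPES or MOPS is suitable.

To check a condition, set a protein-free drop alongside the real one and watch it for several days. Brown specks indicate continued oxidation, whereas a pale precipitate or colourless crystals suggest a salt such as manganese phosphate or carbonate.

If your crystals require pH 8.8, even fresh drops may brown during growth. In that case, grow them without manganese and soak them for 10 to 30 minutes in freshly prepared mother liquor containing 5 to 10 mM, including it in the cryoprotectant too. If the metal is essential for growth, use degassed solutions in an anaerobic chamber, or try magnesium if your protein accepts it.

Should a fresh solution in pure water ever turn brown, please send us the lot number so we can investigate.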